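Fly embryos injected with certain Wnt signalling genes die as larvae or pupae, although Gal4, the protein meant to turn those genes on, is missing. The promoter probably allows a trickle of expression, and very little Wnt is needed to disturb development.

The chloride channel CLC-0 has two kinds of gate, and its Y512A mutation is supposed to keep the slow one from shutting. Slow closures persist anyway and are mistaken for fast ones, distorting the fast gate's measured behaviour. Both examples warn that something nominally inactive may do enough to decide the result.

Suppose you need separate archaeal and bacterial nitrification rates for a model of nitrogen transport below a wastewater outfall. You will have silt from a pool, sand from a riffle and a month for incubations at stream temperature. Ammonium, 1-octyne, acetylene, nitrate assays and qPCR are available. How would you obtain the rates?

Splitting the total with an inhibitor would depend on one contributor falling silent.

| Case | Intended block | What may persist | Misreading |
|---|---|---|---|
| Fly | No Gal4 | Wnt production | The construct is harmless |
| Channel | Mutation | Slow closures | All closures are fast |
| Sediment | Octyne | Bacterial ammonia oxidation | All remaining nitrification is archaeal |

Your model would then receive too high an archaeal rate and too low a bacterial one. Fly workers can change vectors and channel workers can change mutants, but you must keep your sediments and measure the shortfall.

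Even replenished 4 µM octyne can leave much bacterial activity in sediment. The reason is untested, so do not assume that silt and sand behave alike. For each, prepare uninhibited, octyne, acetylene and no-ammonium treatments, preferably with several octyne doses. Track nitrate and compare both groups' starting and final amoA gene counts. If bacteria multiply under octyne as nitrate forms, fit the treatments jointly with a growth model that estimates inhibition for that sediment, and use its uninhibited rates.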